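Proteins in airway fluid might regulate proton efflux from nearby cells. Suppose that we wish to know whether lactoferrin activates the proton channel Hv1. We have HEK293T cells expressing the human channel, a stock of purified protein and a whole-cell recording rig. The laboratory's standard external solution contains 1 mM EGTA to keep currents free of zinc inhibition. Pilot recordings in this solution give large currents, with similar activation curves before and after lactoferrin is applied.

These recordings cannot exclude activation. In HEK293T cells, external EGTA or EDTA itself lowers the half-activation voltage (V½) by roughly 40 mV, which can leave an activator nothing to add.

Screen instead in 100 mM HEPES, 100 mM NaCl and 10 mM glucose, pH 7.5, without chelator or added divalent ions. At matched pH, compare plain bath, lactoferrin, 1 mM EGTA and both together. From −60 mV, apply 1.5 s steps up to +60 mV every 10 s. Convert current to conductance using G = I/(V − Vrev), where Vrev is the reversal potential, and obtain V½ from a Boltzmann fit.

A shift seen only without EGTA could reflect either zinc removal or direct action that the chelator conceals. To separate them, test H140A, which binds zinc weakly. An undiminished response argues against zinc removal. Then seek a contact with S3–S4 loop mutants, and confirm association by FRET against an unrelated protein of similar mass. How chelators shift gating is unsettled, and masking varies, so repeat the four conditions for each protein and cell type.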